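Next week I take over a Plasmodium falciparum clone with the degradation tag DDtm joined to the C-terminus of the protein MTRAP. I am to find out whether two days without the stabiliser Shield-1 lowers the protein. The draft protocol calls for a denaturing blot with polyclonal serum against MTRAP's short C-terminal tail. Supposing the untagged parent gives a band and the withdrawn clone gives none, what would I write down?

I could not write "depleted". On denaturing blots of this parasite, the tail serum picks up native MTRAP and overlooks the DDtm fusion, so I would get that pattern with the protein still there.

I need an antibody that binds away from the tag, and the one against MTRAP's middle region detects this fusion. With it, I will identify the heavier band in the clone kept in 2 μM Shield-1, absent from the parent. Then I will compare stage-matched cultures with and without Shield-1, and record depletion only if that band drops relative to loading.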